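This method is for choosing Saccharomyces cerevisiae transformants after editing with a centromeric plasmid that expresses SpCas9 and its guide from two separate GAL1 promoters. On selective galactose plates, this design gives both large and small colonies, and the usual habit of picking the largest yields mostly failures. With a good guide, expect up to nine in ten small colonies to carry the edit, against roughly one in twenty large ones.

The large colonies fail because the two promoters recombine, deleting the Cas9 cassette while leaving the plasmid selectable. Why these cells form larger colonies is less certain. They may escape a cell cycle arrest caused by DNA breaks, or they may simply be spared the cost of making the nuclease. Small size on these plates does not mean that the edit is harmful: clones with a harmless edit grow normally once they lose the plasmid.

Count the GAL1 promoters on the plasmid map before picking. If there are two, skip the large colonies and take small ones, even when the edit should not affect growth. One way to grow them is to incubate the transformation on selective plates containing 20 g/L galactose for 4 days at 30°C, then patch the chosen colonies on the same medium for another 1–2 days at 30°C.

Confirm the edit by PCR across the target site and sequence the positives. Picking small colonies does not rescue a poor guide, and some guides give few or no edited colonies.

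The rule is established for insertions with this SpCas9 design. For a two-GAL1 plasmid with another nuclease, such as SaCas9 or Cas12a, pick small colonies anyway, since it costs little. Do the same for high-copy plasmids or other repeats arranged so that recombination would remove the editing machinery and spare the marker.

Before committing to a large screen or rebuilding one of these other vectors, genotype 8 to 12 colonies of each size from one uncrowded plate, and test several of each by PCR for the nuclease cassette. Large colonies that lack both the cassette and the edit, alongside edited small ones, show that the rule applies.

A plasmid that expresses SpCas9 from a single GAL1 promoter and its guide from the SNR52 promoter also gives mixed colony sizes, but with no clear difference in editing. With that design, pick without regard to size. With two GAL1 promoters, pick small colonies by default and confirm them by PCR.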